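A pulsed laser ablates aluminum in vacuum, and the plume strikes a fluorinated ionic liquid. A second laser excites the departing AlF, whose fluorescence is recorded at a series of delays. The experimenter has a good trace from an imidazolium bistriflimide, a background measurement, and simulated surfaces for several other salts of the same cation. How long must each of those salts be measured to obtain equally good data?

An AlF signal counts only fluorine that is reached, is abstracted, and escapes as AlF. A surface simulation addresses just the first of these events.

1. At fixed fluence and detection settings, write the signal rate schematically as s = KAP. Here K describes the apparatus, A is the accessible fluorine, and P is the probability that an encounter yields surviving AlF.

2. Divide by the reference, marked with subscript zero, to obtain r = (A/A₀)(P/P₀). Scaling by simulated exposure assumes that P/P₀ is near one and that only outermost atoms contribute to A.

3. Examine those assumptions. Fast projectiles probably reach below the outermost layer. More seriously, the anion can change the yield over tenfold at similar exposure. Triflate and bistriflimide both present CF₃ groups, yet triflate gives a tenth as much AlF or less. Tetrafluoroborate roughly matches bistriflimide with far less exposed fluorine. No modest correction covers both cases.

4. Since the simulation cannot supply P, take r from measurement on the same anion. Start with 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. Pilot any untested anion, allowing for a signal more than tenfold below the exposure estimate.

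5. In time t, the sample gives rs₀t signal counts. With a well-determined background rate b, the counting variance is (rs₀ + b)t, so the squared signal-to-noise ratio is r²s₀²t/(rs₀ + b).

6. Equate this to the reference value to obtain t/t₀ = (rs₀ + b)/[r²(s₀ + b)]. This becomes 1/r when signal shot noise dominates and 1/r² when background dominates. At r = 0.07, the factors are about 14 and 200.

7. Confirm r locally, because the starting values rest on one apparatus and two nonfluorinated cations. Alternate sample and reference at the same high fluence so that K cancels, and end the delay integral before wall-scattered AlF returns.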